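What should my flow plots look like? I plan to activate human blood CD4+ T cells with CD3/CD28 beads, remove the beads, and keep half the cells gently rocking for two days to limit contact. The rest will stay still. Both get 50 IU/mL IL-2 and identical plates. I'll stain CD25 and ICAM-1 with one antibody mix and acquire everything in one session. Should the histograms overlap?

Best answer. Day-to-day staining and instrument variation is the usual concern, but your single mix and session cover it.

Expecting overlap assumes that a state, once switched on, holds while you change the environment. Living cells keep adjusting, and may depend on neighbours to stay as they are. Your rocker disturbs those neighbours, so treating the two halves as equally activated could make you overrate contact's direct role in any later difference.

My starting prediction is that both rocked histograms shift left. Mild agitation can lower CD25 and ICAM-1 on already activated CD4+ cells, even in IL-2. Possibly IL-2 in the medium cannot replace local exchange within clusters. There is no established size, and experience across labs is mixed, so test the prediction.

Stain at the split and at 48 hours. Record intensity over all live singlets as well as percent positive, because cells can dim without leaving the gate. Check clustering and viability, then calculate log2(rocked/static) for each donor. If it is consistently negative, report lower activation alongside any effect of reduced contact.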